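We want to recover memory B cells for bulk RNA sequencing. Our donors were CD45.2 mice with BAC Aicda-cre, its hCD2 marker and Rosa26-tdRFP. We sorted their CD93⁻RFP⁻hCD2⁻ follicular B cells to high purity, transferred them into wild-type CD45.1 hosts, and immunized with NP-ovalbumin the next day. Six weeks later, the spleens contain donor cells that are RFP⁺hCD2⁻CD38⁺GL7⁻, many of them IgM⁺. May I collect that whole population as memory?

Yes, that gate suits your experiment. It becomes misleading in intact reporter mice, where B cells can turn on the label while developing and carry it into the mature naive pool. How much this happens differs among laboratories, and someone sorting directly from your donors should check it by comparing transitional and mature labeling.

You, however, transferred cells that were already mature and still RFP⁻. Anything marked during development was discarded at that sort, and the hosts' marrow has neither Cre nor reporter. Red donor cells therefore reflect Aicda activity after transfer. Your usual post-sort purity record is enough to verify the starting point.

Gate live singlets, exclude CD3⁺ and CD138⁺ events, and take CD19⁺B220⁺ cells that are CD45.2⁺CD45.1⁻. Collect the entire CD38⁺GL7⁻RFP⁺hCD2⁻ population, including its IgM⁺ members. Insisting on a switched isotype would throw away useful cells here. Sort unlabeled IgD⁺ donor cells alongside as your naive comparison, pool recipients if recovery is low, and proceed to the libraries.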